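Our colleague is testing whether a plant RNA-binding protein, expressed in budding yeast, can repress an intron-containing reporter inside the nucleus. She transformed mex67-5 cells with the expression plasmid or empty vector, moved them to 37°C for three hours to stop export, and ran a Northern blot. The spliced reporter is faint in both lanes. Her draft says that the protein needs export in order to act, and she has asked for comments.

The blot cannot support that conclusion, because the empty-vector lane has almost nothing left to repress. Transcripts trapped in the nucleus can be destroyed by the nuclear exosome, so an active protein and an inactive one could both give this picture. She needs to protect the retained RNA and harvest while the control is still strong.

1. Put the reporter and each plasmid into mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease. This is the change that matters most. Include wild type and both single mutants.

2. Grow the cultures selectively at 25°C to early log phase, take a baseline sample, and shift half of each to 37°C.

3. Choose the harvest from an empty-vector pilot at 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic mRNA remaining is about 2^(−t/h), for time t and half-life h. Take the earliest point when it has largely cleared and a severalfold drop would still be measurable. An hour is a starting guess. Three hours of heat can deplete a spliced transcript even in rrp6Δ alone.

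4. Measure spliced and unspliced reporter separately against SCR1. Both forms decay, so their ratio alone does not measure splicing.

5. Calculate repression as 1 − S(protein)/S(empty vector), using normalised spliced signals from the same strain, temperature and time. Compare this with baseline repression, since a constitutively expressed protein was already acting before the shift.

6. Confirm nuclear retention in the double mutant by in situ hybridisation.

This remedy rests on qualitative blots of one ribosomal protein transcript, and other labs have had mixed results. She should therefore check that deleting RRP6 raises her reporter in blocked empty-vector cells, and then ask whether the protein lowers it. If the control stays near the detection limit, another nuclease such as Rat1 may dominate, and an absence of repression still tells her nothing.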